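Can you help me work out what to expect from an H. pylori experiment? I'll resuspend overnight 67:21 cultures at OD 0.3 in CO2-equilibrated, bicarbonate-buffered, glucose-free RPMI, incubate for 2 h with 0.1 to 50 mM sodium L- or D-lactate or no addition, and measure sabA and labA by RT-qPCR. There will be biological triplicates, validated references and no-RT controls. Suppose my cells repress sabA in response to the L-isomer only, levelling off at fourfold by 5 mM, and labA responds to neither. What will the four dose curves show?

I start with whether the cells see the doses intended. H. pylori consumes lactate, and at OD 0.3 it could plausibly remove a few tenths of a millimolar in two hours, as a rough estimate. That could weaken the response at the lowest doses, but it would barely touch 5 mM or the plateau.

Next I wonder about the top dose, since sabA can respond to pH and salt. Sodium lactate brings essentially no acid load, and the medium is buffered with bicarbonate and CO2. Adding 50 mM raises osmolarity by roughly a third, so a small shift there is possible, but it would appear with both isomers and wouldn't explain repression that is complete by 5 mM.

Then I ask whether D-lactate could deliver some L-lactate. At 0.1% contamination, 50 mM supplies only 0.05 mM, which should do little. At 1% it supplies 0.5 mM, enough for a partial dip at the highest dose, so I'd glance at the lot's enantiomeric purity. Matching the L plateau would take something approaching 10%, which is implausible for a good reagent.

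So I expect one falling curve and three essentially flat ones, relative to no addition. With L-lactate, sabA starts near 1 at 0.1 mM, falls to about 0.25 by 5 mM (a ΔΔCt of about +2), and stays there through 50 mM. With D-lactate, sabA stays near 1, and I wouldn't take a slight sag at 50 mM as D sensing. With either isomer, labA stays near 1 throughout.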